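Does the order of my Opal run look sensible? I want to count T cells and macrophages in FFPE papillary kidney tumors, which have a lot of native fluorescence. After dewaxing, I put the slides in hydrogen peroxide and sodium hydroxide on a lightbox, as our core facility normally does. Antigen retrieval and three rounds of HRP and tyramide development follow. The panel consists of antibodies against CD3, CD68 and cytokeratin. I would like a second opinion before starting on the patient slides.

Yes, keep that order. The timing of an alkaline peroxide bleach becomes a concern when the section will be probed for RNA. In RNAscope with Opal detection, bleaching ahead of hybridization impairs staining, probably because the alkali damages the transcripts. In that assay you wait until the probes and AMP1–3 are on, and bleach just before the first HRP reagent.

All three of your targets are proteins detected by antibodies. You share the tyramide chemistry with that assay, but nothing in your readout depends on intact RNA. Bleaching at the start lowers the background while there are still no dyes on the slide to harm.

Follow the core's recipe and rinse thoroughly, since carried-over bleach could impair HRP. Then retrieve, run your three antibody and Opal rounds, counterstain and mount. Avoid moving the bleach to the end, where it could destroy deposited dye. As with any panel, include a known positive tissue such as tonsil, treated in the same way, to confirm that each epitope stains, along with a slide lacking primary antibody.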